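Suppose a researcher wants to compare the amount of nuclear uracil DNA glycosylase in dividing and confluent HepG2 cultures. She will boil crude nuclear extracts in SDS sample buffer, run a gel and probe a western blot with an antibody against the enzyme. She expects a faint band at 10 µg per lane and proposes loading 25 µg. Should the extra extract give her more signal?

A western band arises from antibody binding to protein on a membrane, so its intensity follows the amount of target present. Let m be the mass loaded, f the fraction that is glycosylase, and k the combined efficiency of transfer and detection. Below saturation, the background-corrected signal is S = k × f × m. Raising m from 10 to 25 µg should therefore strengthen the band about 2.5-fold.

An activity assay needs another factor, the fraction of enzyme action that the extract permits. When crude HepG2 extract acts on a little surface-bound DNA, something in it blocks uracil removal, and higher loads give less cleavage. Such assays need 1 µg/ml herring sperm DNA in samples and standards.

Here the samples are boiled in SDS. The denatured enzyme never has to act on DNA, so that extra factor does not enter the equation. On one blot, the ratio of S/m between cultures gives the ratio of their glycosylase contents.

She should load 25 µg per lane, use an unsaturated exposure and normalize to total protein as usual.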